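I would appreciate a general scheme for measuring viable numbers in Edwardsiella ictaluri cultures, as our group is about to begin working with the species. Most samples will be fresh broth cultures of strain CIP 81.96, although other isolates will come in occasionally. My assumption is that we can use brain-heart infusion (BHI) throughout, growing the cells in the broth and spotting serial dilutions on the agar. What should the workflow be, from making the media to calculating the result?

Keep plain BHI for the liquid cultures, but put bovine liver catalase in the counting plates. Without it, CIP 81.96 grows on BHI agar as patches that cannot be counted. With it, you get individual colonies.

**For CIP 81.96**

1. Work out the enzyme needed for 100 U/mL. Milligrams per litre equal 100,000 divided by the powder's activity in U/mg, so a 2,500 U/mg product takes 40 mg.
2. Dissolve it just before use and sterilize it by filtration.
3. Stir it into autoclaved agar that has cooled to 45–50 °C. Pour straight away, and store the plates in a dark refrigerator.
4. Prepare tenfold dilutions and apply replicate spots of a known volume.
5. Incubate at 30 °C overnight. Count a dilution with clearly separated colonies, then inspect it again at 48 hours.
6. Multiply the average count per spot by the dilution factor, and divide by the spot volume in millilitres. This gives colony-forming units per millilitre.

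**For the other isolates**

Whether they share this behaviour is an open question. Any that do would be uncountable on plain plates, so test each when it arrives.

1. Divide one batch of agar, supplement half, and dry both sets of plates to the same degree.
2. Spot the same dilution series on both, and compare them after overnight growth and at 48 hours.
3. If neither set is countable, look for wet surfaces or an unsuitable dilution range, and confirm that the enzyme still fizzes in hydrogen peroxide. Then repeat the comparison.
4. If both show the same number of separate colonies, use plain agar for that isolate, comparing again when the medium lot or sample type changes.
5. If only the plain set is patchy, or it carries fewer colonies, make catalase agar the standard for that isolate too.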